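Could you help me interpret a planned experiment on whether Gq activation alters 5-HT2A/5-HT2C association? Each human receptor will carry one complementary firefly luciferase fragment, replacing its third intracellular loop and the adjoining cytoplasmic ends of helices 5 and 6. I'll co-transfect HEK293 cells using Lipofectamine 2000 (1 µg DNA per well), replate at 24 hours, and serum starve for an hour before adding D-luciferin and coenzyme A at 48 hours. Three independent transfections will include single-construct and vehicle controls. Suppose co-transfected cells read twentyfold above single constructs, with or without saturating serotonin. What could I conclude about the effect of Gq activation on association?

A serotonin receptor activates Gq by swinging helix 6 outward, opening a cytoplasmic cavity that receives the C-terminal helix of Gαq. The ends of helices 5 and 6 form much of that binding surface. A fragment on the receptor's tail would often leave coupling intact, but yours replace this surface in both partners. Even if they fold, reach the membrane and bind serotonin, they are very unlikely to activate Gq.

You could therefore conclude nothing about the effect of Gq activation, because it probably never happened. The twentyfold signal shows that the fragments get close enough to complement, which is consistent with association of the modified receptors, although crowding from overexpression could contribute. Serotonin simply leaves that signal unchanged.

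Move the fragments to the C-termini of intact receptors with flexible linkers, and confirm that each fusion gives a serotonin-evoked calcium or IP1 response comparable to wild type. Then measure luminescence with and without serotonin, using a Gq inhibitor such as YM-254890 to separate Gq activation from ligand binding.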